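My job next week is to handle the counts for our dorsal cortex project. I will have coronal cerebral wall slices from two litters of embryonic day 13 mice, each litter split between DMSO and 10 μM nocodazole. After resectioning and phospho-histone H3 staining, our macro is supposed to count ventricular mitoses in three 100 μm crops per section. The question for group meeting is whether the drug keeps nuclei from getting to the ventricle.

The crops won't be enough. Under these conditions the apical surface grows about 1.2–1.3 times as long, so the macro could report about 20% fewer mitoses when there are just as many. Every crop would still be 100 μm wide, and I would never see why.

I need tiled images. Within each litter, I'll match sections and trace the ventricular edge from the dorsomedial bend to the boundary with the ganglionic eminence, then divide the nocodazole length by the DMSO length. Not every lab gets the same result, so this ratio must come from the sections I score.

If they have lengthened, I can reasonably correct by multiplying only the nocodazole density by my ratio. Suppose I get 4.5 against 6.0 in DMSO, with a ratio of 1.28. The comparison becomes about 5.8 against 6.0.

I wouldn't call that remainder blocked migration, because any front-to-back spreading would also thin out my counts without showing in a coronal trace. I'm booking the microscope for tile scans and adding a length column to the spreadsheet.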